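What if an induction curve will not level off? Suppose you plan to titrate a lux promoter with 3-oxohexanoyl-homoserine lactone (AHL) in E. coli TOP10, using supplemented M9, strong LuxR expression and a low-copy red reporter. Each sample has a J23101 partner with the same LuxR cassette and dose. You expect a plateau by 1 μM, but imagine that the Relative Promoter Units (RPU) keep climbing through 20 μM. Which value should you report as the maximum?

A curve like this arises when the denominator falls as the dose rises. LuxR and AHL together repress J23101, removing about three quarters of its output at 20 μM and less at ordinary doses. The effect is specific to certain promoters, so identical treatment does not cancel it, and the top point comes out four- to fivefold too high.

**Fix:** Use the reference wells containing solvent without AHL for every dose. From background-subtracted fluorescence F and optical density OD, find S = (dF/dt)/OD, averaged over exponential growth. Then take RPU = S(sample)/S(solvent-only reference). New runs can be set up this way without preliminary testing.

**For a run with dosed references:** Compare reference output in solvent and at 20 μM, alongside an identically treated LuxR strain with an unaffected promoter such as PlacIQ. A drop confined to J23101 confirms specific repression. A drop in both suggests a global effect that changing the denominator will not repair.

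Read the maximum from the recalculated curve, and state that its reference contained LuxR but no AHL.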